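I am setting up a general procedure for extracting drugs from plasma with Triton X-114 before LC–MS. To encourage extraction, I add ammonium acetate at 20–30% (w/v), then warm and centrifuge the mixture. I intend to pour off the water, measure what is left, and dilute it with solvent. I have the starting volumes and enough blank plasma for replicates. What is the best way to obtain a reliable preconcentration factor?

Find out where the surfactant sits before you pour. In that salt range, it can lie between an upper and a lower aqueous layer. Decanting takes away just the upper one, so the remainder would be too large, too dilute, and unnecessarily salty. Replicates will not expose this, because each can retain a similar excess.

Prepare a plasma pilot at every salt level and identify the viscous phase. The three-layer pattern rests on limited evidence, so let your own tubes decide.

Wherever you see three layers, decant the top, guide a microsyringe needle to the bottom, and draw out the lower liquid slowly. Re-spin to reveal any you missed, and assay both removed liquids for lost drug. Now measure the surfactant volume, Vs, and then dilute with ethanol. Report Vsample/Vs as the theoretical factor, stating whether Vsample is plasma or total mixture, and allow for the dilution.

Also try 10% salt. If it gives adequate recovery with the surfactant at the bottom, you can simply decant.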